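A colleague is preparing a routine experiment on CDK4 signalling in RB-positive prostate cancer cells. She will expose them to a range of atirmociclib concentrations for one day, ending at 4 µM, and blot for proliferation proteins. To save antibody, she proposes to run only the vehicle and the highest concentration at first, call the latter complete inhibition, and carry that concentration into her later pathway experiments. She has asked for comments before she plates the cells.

The lanes she would omit are the ones she most needs. In such cells, several E2F-regulated proteins fall at lower atirmociclib doses and partly recover at 4 µM, so her reference for complete inhibition would understate the suppression available. If the drug is reaching other CDKs at that concentration, her later experiments could also assign their effects to CDK4.

She should blot the whole 24-hour series, in triplicate, for phospho-RB, cyclin B1, FOXM1 and TK1, and stain part of each sample for DNA content. The DNA profile cannot replace the blot, because recovery can occur without clear G2/M accumulation. She should add an RB-deficient line and a more selective inhibitor such as AU2-94, measure growth at the same doses, and plot the values without constraining them to decline.

The highest dose is acceptable only if markers stay suppressed, G2/M does not grow and the RB-deficient line is unaffected. Failing that, I recommend that she base the pathway work on a lower dose giving both weak marker bands and G1 arrest.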